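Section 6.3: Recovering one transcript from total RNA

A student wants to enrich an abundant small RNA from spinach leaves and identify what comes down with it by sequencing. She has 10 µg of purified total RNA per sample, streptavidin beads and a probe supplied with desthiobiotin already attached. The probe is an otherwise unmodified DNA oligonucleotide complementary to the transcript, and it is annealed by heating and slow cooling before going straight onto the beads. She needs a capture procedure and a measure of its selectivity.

A preattached tag can cause trouble in photoaffinity experiments. Desthiobiotin or its linker appears to contact RNA weakly, and photocrosslinking turns those contacts into bonds that survive washing. Although the evidence is narrow, such experiments are better done with a small alkyne probe that is tagged after irradiation.

This probe, however, holds its target by base pairing, with no photoreactive group or irradiation. Nothing makes a passing tag contact permanent. Adding the tag later would only waste material, so the student should use the probe as supplied.

1. Set up triplicates with the probe and with a scrambled oligonucleotide bearing the same tag. Reserve one tenth of each RNA sample as input.
2. Mix the remaining RNA with excess oligonucleotide in RNase-free buffer containing 500 mM NaCl and 1 mM EDTA. Heat to 70 °C for five minutes and cool slowly to room temperature.
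3. Add enough washed streptavidin beads to bind all the oligonucleotide, and rotate for 30 minutes.
4. Wash twice in binding buffer and twice at lower salt, staying below the duplex's melting temperature.
5. Elute with buffered free biotin, which displaces desthiobiotin. Remove the probe with DNase and purify the RNA on a column that retains small transcripts.
6. Measure the target and two unrelated transcripts by RT-qPCR, treating input and eluate alike. Calculate percent input = 100 × f × 2^(Ct_input − Ct_pulldown), where f is 0.1.
7. If target recovery clearly exceeds both unrelated recovery and recovery with the scrambled probe, sequence the eluates and compare the two probes.

Any unwanted transcripts should be investigated in the ordinary way, by looking for partial complementarity or adsorption to the beads. Warmer washes help with the former, and a beads-only sample reveals the latter.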